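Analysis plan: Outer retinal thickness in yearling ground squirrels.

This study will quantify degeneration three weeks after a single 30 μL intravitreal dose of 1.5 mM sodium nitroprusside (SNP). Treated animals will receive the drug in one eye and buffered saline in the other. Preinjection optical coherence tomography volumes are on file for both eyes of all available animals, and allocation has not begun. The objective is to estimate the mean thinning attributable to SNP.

Reference group. Animals will be randomized, balanced for age and season, to treatment or bilateral saline. Group sizes will allow for nonresponse. Treated animals' saline eyes will be analyzed as outcomes, because this dose can damage both retinas and thereby shrink or erase a between-eye difference.

Measurements. Both eyes will be rescanned on days 1, 3, 7, 14, and 21. Masked readers will record thickness at several registered sites, outer band integrity, and lesion area. Scans before day 14 will be descriptive only, owing to transient distortion.

Primary analysis. Loss is defined per eye as 1 − day-21 thickness/baseline thickness. We will report mean loss in SNP eyes minus mean loss in bilateral-saline animals, with a 95% confidence interval. Each control animal will contribute the average of its eyes.

Secondary analysis. Treated animals' saline eyes will be contrasted with the same controls, and the number with lesions will be reported. Opposite-eye injury is not well characterized, so this contrast will assess it directly, and no fixed correction will be used.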